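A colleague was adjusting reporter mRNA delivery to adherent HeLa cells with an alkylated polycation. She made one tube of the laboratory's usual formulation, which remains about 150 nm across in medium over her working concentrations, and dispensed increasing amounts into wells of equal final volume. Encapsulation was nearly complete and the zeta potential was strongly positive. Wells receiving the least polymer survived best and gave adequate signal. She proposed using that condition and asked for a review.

Her choice is sound. Less polymer can be more harmful when it means a lower polymer:RNA ratio, leaving enough to bind the RNA but too little to keep the complexes dispersed. The resulting aggregates probably settle and overload the cells, even when encapsulation and charge look excellent.

Her wells, however, all received the same small particles from one tube. Polymer and RNA went down together, so the ratio never changed, and the formulation keeps its size over this range. She has an ordinary dose response, in which less material causes less injury. Remixing at acidic pH would answer no question raised by these data.

She should proceed in the usual way. That means normalizing viability to untreated wells, checking the buffer control, and taking the lowest dose that reliably supplies the expression her assay needs. A repeat with a fresh preparation will show whether that dose has enough margin for daily variation. The protocol should state both the RNA dose and the fixed ratio, so that later users scale the two components together.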